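A parasitologist would expect a drug that stops malaria parasites making essential lipids to work equally well in any medium that supports growth. Fosmidomycin, however, looks weaker in whole plasma, from which the parasites salvage a replacement, probably geranylgeraniol.

A microscopist might likewise trust a mutant lamin that sits properly at the edge of the nucleus. But a lipid anchor can hold this structural protein there even when it assembles badly. In each case a second means of reaching the endpoint conceals damage to the first.

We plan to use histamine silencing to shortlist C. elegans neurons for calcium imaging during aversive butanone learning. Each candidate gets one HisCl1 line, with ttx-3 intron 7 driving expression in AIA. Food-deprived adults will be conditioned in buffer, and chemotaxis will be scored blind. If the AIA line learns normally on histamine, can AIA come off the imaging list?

This screen disables cells singly and judges them by the whole animal's performance. Such designs undervalue any part whose work can be covered. Learning corresponds to parasite growth or lamin position, and other neurons probably provide the cover, so we could discard a cell well worth imaging. Unlike plasma lipids or the anchor, those neurons are unidentified and cannot be removed selectively. We must silence widely and then release one cell.

AIA stays on the list. Restricted drivers leave this learning intact, although weaker silencing may also explain that, whereas a broader gcy-28d line nearly abolishes it.

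1. Keep a gcy-28d::HisCl1::SL2::GFP line that reliably labels AIA and additional neurons.
2. Condition for 90 minutes with or without 1 mM butanone, crossed with or without 10 mM histamine. Confirm that the defect requires histamine.
3. Express sense and antisense HisCl1 RNA from the long ins-1 promoter, checking for spread with a matching GFP knockdown.
4. If learning returns on histamine, image AIA as a member of the circuit.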